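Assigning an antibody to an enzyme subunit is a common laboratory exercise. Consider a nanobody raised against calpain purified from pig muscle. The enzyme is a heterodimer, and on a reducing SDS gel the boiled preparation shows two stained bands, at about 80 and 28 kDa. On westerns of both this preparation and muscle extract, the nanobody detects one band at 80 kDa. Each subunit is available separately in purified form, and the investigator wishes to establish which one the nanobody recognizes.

Run each subunit in its own lane beside the extract, verify transfer with Ponceau, and probe, including a control without nanobody. A single band can conceal a requirement for two proteins when partners migrate together, as histones H2A and H2B do, and apparently reassociate on the membrane. Here the chains lie about 50 kDa apart, so the small subunit is absent from the reactive position. Mixed lanes are therefore unnecessary. Signal from the isolated large subunit, matching the extract band, identifies it as the target.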